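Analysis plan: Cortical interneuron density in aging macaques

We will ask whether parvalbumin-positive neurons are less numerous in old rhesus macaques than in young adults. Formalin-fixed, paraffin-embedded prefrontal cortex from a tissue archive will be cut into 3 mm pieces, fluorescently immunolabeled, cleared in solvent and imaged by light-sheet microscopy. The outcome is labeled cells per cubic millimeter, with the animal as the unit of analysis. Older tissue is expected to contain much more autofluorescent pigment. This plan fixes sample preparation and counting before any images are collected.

The preparation choice that matters most is when pigment is quenched. In thick archival human tissue prepared for solvent clearing, copper sulfate applied after immunolabeling, as is customary for sections, suppresses the specific signal. Applied before labeling, it largely removes autofluorescence and preserves the signal. The effect is known in human blocks, and we will treat late copper as a risk in macaque, where dimmed cells could be mistaken for missing cells.

The default procedure is as follows.

1. Pieces will be deparaffinized, precleared overnight in 2:1 dichloromethane:tetrahydrofuran (THF) and rehydrated.
2. They will be bleached in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, then washed twice in PBS for one hour each.
3. Both age groups will receive 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature, in darkness at 50 rpm.
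4. Two one-hour PBS washes and an overnight wash will follow.
5. Only then will pieces undergo retrieval as needed, permeabilization, blocking and immunolabeling.
6. They will be washed, dehydrated in THF, delipidated in dichloromethane and cleared in dibenzyl ether.
7. An analyst blind to age will count cells using one detection rule. We will report the group difference in per-animal density with a 95% confidence interval.

Because results on copper timing differ between laboratories, matched surplus pieces from an old animal will first receive copper before labeling, after labeling or not at all. Cell signal and pigment background will be measured at the surface and center under identical settings. Acceptable untreated background would let us omit copper, and failure of both orders would prompt a lower dose or another quencher. We expect pretreatment to match or exceed the other conditions in contrast, and on that result we will apply it to every animal.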